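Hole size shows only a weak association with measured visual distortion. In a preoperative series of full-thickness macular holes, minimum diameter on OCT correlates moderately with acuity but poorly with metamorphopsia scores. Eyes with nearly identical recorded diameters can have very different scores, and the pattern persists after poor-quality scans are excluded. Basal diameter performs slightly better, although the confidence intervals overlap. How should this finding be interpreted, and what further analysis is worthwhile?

The weak association is probably real. Minimum diameter describes the central gap, which matters for acuity, whereas distortion is thought to arise mainly from displaced photoreceptors around it. Holes of equal width can have quite different cuffs of lifted, cystic retina. Basal diameter may capture some of that, but your data don't yet show that it is better.

Measurement noise probably weakens the correlation further. Patients may fixate eccentrically or lose fine test targets in the scotoma, and even a good-quality horizontal scan can miss the hole's center or, in an oval hole, its long axis. If you have radial scans, take the narrowest gap in the widest meridian. Check centration, look for floor or ceiling effects in the scores, and estimate repeatability if you have duplicate tests.

The most useful next step is to measure cuff width, intraretinal cyst area and asymmetry on the existing scans, masked to scores. Choose these few predictors in advance and test whether they add to minimum diameter, adjusting for symptom duration and epiretinal membrane. If you used M-CHARTS, analyze horizontal and vertical scores separately. To compare basal and minimum diameter, bootstrap the difference between their correlations, because overlapping intervals don't settle that question.

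If nothing predicts the scores well, report that with confidence intervals. It supports measuring distortion directly as an outcome in its own right.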